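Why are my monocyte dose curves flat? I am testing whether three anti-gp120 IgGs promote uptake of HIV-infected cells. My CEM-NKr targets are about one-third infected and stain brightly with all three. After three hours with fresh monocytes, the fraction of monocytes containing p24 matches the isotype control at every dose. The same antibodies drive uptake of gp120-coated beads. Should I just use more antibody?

Raising the dose is the usual response, but extra coating is unlikely to help if the target cannot be enclosed. CEM-NKr cells are larger than monocytes, which probably explains your curves. Beads are tiny, so their uptake does not validate a cellular target.

Switch to primary CD4+ T cells. Use negatively selected cells, activated for 48 hours with phytohemagglutinin, at three to four days after infection. Anything within 10–40% p24-positive among viable cells will do, so your infected fraction was already adequate.

Give 30,000 targets 0.05–1 µg/mL antibody for 30 minutes at 37°C, followed by three hours with 90,000 dyed monocytes. After washing, stain surface CD3, then fix and permeabilize for p24 staining. Place the gate using wells without antibody, and report the p24-positive percentage of monocytes minus the matched isotype value. Surface CD3 on those monocytes signals attachment.

Not every lab has the same experience with the line, so keep it on the plate once. A response that appears only with primary cells shows that the target caused your negative.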